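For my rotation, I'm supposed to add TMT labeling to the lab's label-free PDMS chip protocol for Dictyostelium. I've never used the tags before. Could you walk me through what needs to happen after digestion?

After digestion, you label, quench, pool and desalt. Digest in 50 mM HEPES or TEAB, pH 8.5, because Tris and ammonium bicarbonate consume TMT, and skip the usual acid stop. BSA coatings also consume it, so coat with 0.01% dodecyl maltoside.

1. Warm the tags before opening and dissolve them in anhydrous acetonitrile. Just before use, dilute to 10% acetonitrile with 100 mM TEAB, since neat solvent escapes through PDMS.
2. Add a different tag to each sample, aiming for 5 to 10 mM.
3. Incubate for an hour at room temperature, keeping the chip humidified.
4. Quench with Tris, pH 8, at 50 mM final for an hour with shaking. The usual hydroxylamine can cause bubbles and darken PDMS if formic acid follows on the chip.
5. Collect, pool and acidify in a low-bind tube.
6. Dry off the acetonitrile, redissolve in 0.1% TFA and desalt on C18.

Practice on spare lysate, searching with TMT as a variable modification. If labeling is below 95%, check the pH and add a second dose before quenching.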